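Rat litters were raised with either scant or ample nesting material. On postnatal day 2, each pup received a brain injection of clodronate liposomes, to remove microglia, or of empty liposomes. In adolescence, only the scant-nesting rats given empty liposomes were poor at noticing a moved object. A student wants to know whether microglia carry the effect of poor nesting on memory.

**What would most people try first?** They would compare nesting effects between treatments and credit microglia with the difference.

**Why might that mislead?** Newborn microglia engulf empty liposomes and may be altered by them. Memory might fail only when stress meets liposomes or injection, so clodronate could be preventing a deficit the experiment helped create.

**How can this still unproven possibility be checked?** Add saline and uninjected groups under both nesting conditions. Compare stressed-minus-normal differences across treatments. Similar deficits in all three controls, shrinking with clodronate, support microglial involvement in stress alone.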